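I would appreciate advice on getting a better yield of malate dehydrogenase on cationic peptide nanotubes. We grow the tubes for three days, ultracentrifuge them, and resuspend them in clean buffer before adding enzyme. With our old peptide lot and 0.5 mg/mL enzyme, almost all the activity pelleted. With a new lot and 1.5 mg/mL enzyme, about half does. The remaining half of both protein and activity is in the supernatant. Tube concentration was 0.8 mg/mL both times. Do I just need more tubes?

Yes, this looks like ordinary saturation of the binding surface. A drop after changing lots can mean that fresher powder supplies more unassembled peptide, which inhibits some enzymes when tubes are grown in their presence. However, your tubes are isolated before they meet the enzyme, and your pellet and supernatant together account for all the activity. Nothing has been inhibited. You tripled the enzyme, and the excess stayed in solution.

Run a normal binding titration with the new lot. Hold the tubes at 0.8 mg/mL and add enzyme at 0.25, 0.5, 0.75, 1 and 1.5 mg/mL. Incubate and spin as you do now, then measure protein and activity in both fractions. Divide total pellet activity by the activity of a matched free-enzyme sample to obtain recovery.

Choose the highest ratio of enzyme to tubes that leaves little in the supernatant. Your figures suggest that roughly doubling the tubes should accommodate 1.5 mg/mL enzyme. Keep the unbound fraction, since it is still active and can be loaded onto additional tubes.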